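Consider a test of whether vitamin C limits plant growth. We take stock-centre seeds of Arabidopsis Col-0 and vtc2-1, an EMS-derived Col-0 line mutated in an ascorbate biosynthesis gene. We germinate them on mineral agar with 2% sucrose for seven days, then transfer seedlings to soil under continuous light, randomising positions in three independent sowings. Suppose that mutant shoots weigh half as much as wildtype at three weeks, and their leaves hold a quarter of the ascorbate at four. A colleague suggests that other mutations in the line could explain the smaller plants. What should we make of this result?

If I concluded that low ascorbate halves growth and turned out to be wrong, where would the error have entered? Randomised positions and three sowings deal with the environment, and the assay confirms the deficiency. But every sowing uses the same mutant line, so anything else inherited in that seed would reproduce just as faithfully.

How likely is a second mutation? EMS typically leaves hundreds of changes per genome. Each backcross removes only about half of the unlinked ones, those near VTC2 persist much longer, and stock-centre provenance doesn't guarantee a clean background. Small size is also among the easiest phenotypes to produce, because so many genes affect it. One damaging passenger could explain the whole difference.

Against that, how strongly should I expect the deficiency itself to stunt plants? Seedlings with almost no ascorbate arrest, but a quarter of the normal pool probably still leaves roughly millimolar concentrations in the cells, which may be ample without severe stress. Continuous light could raise demand, but I can't assume it produces a twofold growth penalty.

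So I side with the colleague. The line is small and ascorbate-poor, but this doesn't show that vitamin C limits growth, and I suspect background mutations explain much of the difference. I would grow an independent allele, such as the T-DNA null vtc2-4, alongside it, and backcross vtc2-1 to see whether small size separates from low ascorbate in the F2. Complementation with VTC2 would also test causation. I expect clean, similarly deficient plants to grow much closer to wildtype.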